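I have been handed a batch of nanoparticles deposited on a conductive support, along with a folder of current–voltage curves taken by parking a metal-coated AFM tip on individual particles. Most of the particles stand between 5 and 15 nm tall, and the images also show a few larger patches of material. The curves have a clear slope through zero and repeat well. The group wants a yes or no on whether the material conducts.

I should run insulating and conducting reference particles on this setup, and credit a slope to our material only at heights where the two references can be told apart. It is tempting to say that tunnelling dies within a nanometre or two, so these curves must show conduction. But tip–substrate leakage can mimic conduction up to roughly 20 nm, even with dry samples and repeatable curves. Results from other labs are mixed, and some setups pass almost nothing through a few nanometres, so I have to check ours.

I will deposit vaterite and gold particles spanning our sample's heights, keeping the substrate, tip type and settings the same. Everything gets vacuum-dried overnight and measured in a dry atmosphere. About 100 sweeps on bare substrate will show the highest conductance I can measure.

I will locate particles in non-contact mode and lift the tip between points. Each sweep needs its own height, h = z(tip in contact) − z(substrate), since a particle's diameter can be much larger than the real gap. Then I will fit G = dI/dV near zero bias and plot G against h for all three materials.

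That plot decides the matter. My cutoff is the height above which vaterite sinks into the noise while gold stays high, and only sample points above it count. If vaterite conducts even at large heights, I will look for water or contamination.

Should our particles prove too short, I will try the larger patches, provided the topography shows them to be thick and continuous. Loose piles can look insulating merely because of bad contacts. Conduction in a thick piece would support, without proving, conduction in single particles, and I will get neither an absolute conductivity nor the identity of the carriers.

For now, I can tell the group only that current was observed but could not be distinguished from leakage.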